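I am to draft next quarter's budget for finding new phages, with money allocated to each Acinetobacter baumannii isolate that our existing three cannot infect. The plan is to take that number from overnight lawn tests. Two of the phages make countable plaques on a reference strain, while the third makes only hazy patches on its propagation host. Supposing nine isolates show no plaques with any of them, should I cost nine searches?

Nine could be too many. Lawns miss some A. baumannii hosts on which phages replicate in broth, so I need a liquid test first.

I will shake triplicate LB cultures of each isolate with each phage at 10^4 plaque-forming units/ml for three days at 37°C, transferring 1:100 daily. Controls will contain phage only, bacteria only, or phage with a known host. After filtering, I will count plaques on the reference strain. Dilution leaves around 1 unit/ml, so much higher counts, with controls behaving properly, show replication. Whether growth is suppressed needs separate growth curves.

The third phage needs a strain on which I can count it. Until I find one, its negatives mean nothing.

Our manager may ask, "Are you certain this will turn up phages for those nine?" No. Many pairs are negative in broth as well, and all nine searches may still be needed. But the check takes under a week. I will test the two countable phages now, mark the third as unresolved, and budget for the isolates still unmatched.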